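Why would a veterinary laboratory dilute a sample to find more infections? Extracts of sheep nasal swabs contain material, possibly background DNA, that holds back PCR. Tenfold dilution can relieve that inhibition enough to outweigh the loss of target. Detectability depends on what else is in the tube.

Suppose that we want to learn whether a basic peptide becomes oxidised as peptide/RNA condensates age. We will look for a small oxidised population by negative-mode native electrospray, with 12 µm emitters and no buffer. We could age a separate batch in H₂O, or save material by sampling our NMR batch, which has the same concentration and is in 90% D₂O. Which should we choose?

The economical route sends an extra substance into the detector, and such company can push a weak positive below the threshold. Our weak positive is oxidised peptide, and our inhibitor is D₂O. It can obliterate negative-mode peptide signals, probably through sodium adduction, while the RNA looks fine. We could miss the oxidation entirely. And the veterinary trick transfers poorly, because even 25% D₂O can suppress strongly.

Choose the H₂O batch. If you later need the NMR batch, measure its suppression against a matched H₂O aliquot in both polarities. Then use 1 µm emitters, ammonium acetate or in-source activation, and expect to recover only some of the signal.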